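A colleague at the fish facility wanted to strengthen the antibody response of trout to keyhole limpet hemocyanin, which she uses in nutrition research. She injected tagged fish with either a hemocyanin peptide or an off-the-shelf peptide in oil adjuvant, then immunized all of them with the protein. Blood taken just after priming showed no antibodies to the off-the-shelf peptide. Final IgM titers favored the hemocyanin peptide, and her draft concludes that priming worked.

Rerun the experiment with an additional group primed with oil adjuvant alone. Without it, the draft can say only that the groups differ. A control peptide with no homology and no early immunogenicity can still leave later titers about threefold lower, so the negative bleed does not clear it. That warning rests on limited mouse evidence, and the added group tests it in trout.

After identical protein immunizations, compare log10 titers by ANOVA with Tukey intervals. Priming worked if the hemocyanin peptide outperforms both groups. A control falling below adjuvant alone indicates suppression.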